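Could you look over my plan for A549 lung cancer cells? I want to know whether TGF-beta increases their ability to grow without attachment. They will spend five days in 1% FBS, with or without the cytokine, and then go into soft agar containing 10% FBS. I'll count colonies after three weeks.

Also plate untreated cells precultured in 10% FBS, harvesting identically and matching viable cell numbers. There is anecdotal evidence that LS174T colorectal cells grow poorly in serum-rich agar after days in low serum. Whether A549 cells do is unknown, but a depressed baseline could make mere preservation look like a gain.

If your two untreated groups give similar counts, your design suffices. If the 1% group lags, keep both and add TGF-beta in 10% FBS. Report growth beyond normal ability only if that group beats the untreated 10% group.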